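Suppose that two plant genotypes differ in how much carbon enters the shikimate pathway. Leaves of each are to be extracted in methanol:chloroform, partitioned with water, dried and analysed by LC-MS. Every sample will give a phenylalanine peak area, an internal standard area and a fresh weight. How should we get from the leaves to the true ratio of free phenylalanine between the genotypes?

Most people would first divide one calibrated mean by the other, trusting preparation errors to cancel. But a leaf holds both phenylalanine, P, and its acid- and heat-labile precursor arogenate, A. If a fraction f converts, the reading is P + fA, so:

measured ratio = true ratio × (1 + fA₁/P₁)/(1 + fA₂/P₂).

Without buffer, f is about one half, and the errors cancel only when A/P matches. Arogenate-rich Arabidopsis reads up to sixfold too high.

We therefore shrink f. Work on ice, centrifuge at 4 °C, separate phases with 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry the upper phase, and resuspend in 80% methanol with 1 mM NaOH. Now f is 0.01–0.05.

Surviving arogenate yields phenylalanine ions after the column, so resolve the compounds by zwitterionic HILIC and identify phenylalanine by its standard's retention time.

The bias has no established size in other species. In new material, split extracts of both genotypes and process one portion with water and no NaOH. If that raises phenylalanine while tyrosine and tryptophan agree, calculate the ratio from alkaline preparations.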